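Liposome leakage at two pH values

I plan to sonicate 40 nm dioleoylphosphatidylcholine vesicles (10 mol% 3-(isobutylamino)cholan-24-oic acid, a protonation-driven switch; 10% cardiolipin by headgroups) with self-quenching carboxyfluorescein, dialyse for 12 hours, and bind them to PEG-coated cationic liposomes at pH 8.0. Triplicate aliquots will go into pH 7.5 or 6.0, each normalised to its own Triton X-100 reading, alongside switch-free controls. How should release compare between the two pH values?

Carboxyfluorescein is largely quenched while concentrated inside a vesicle and brightens when it escapes. The switch is a rigid steroid with an amino group at one end and a carboxyl group at the other. Acidification changes its balance of charges, favouring reorientation in the bilayer, which disturbs lipid packing and opens transient defects for the dye.

Cardiolipin could matter if it leaked in response to acid or prevented that switching. However, its phosphates remain essentially ionised at both pH values, and at 10% of headgroups it sits in a stable, fluid phosphatidylcholine bilayer. Its negative charge may shift the switch's apparent pKa somewhat, but would favour protonation, so it is unlikely to suppress the response. It is also present in equal amounts at both pH values and in the switch-free controls.

**Release should therefore be faster and greater at pH 6.0**, with only slow leakage at pH 7.5. Switch-free vesicles should stay comparatively tight at both, perhaps losing a little more at pH 6.0 as the dye itself becomes partly protonated.

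Calculate fractional release as (Ft − F0)/(FTriton − F0), with all readings at the aliquot's own pH. This corrects for the dye's weaker fluorescence in acid. The increase from pH 7.5 to 6.0, less any corresponding increase in the controls, is the acid-triggered release due to the switch.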